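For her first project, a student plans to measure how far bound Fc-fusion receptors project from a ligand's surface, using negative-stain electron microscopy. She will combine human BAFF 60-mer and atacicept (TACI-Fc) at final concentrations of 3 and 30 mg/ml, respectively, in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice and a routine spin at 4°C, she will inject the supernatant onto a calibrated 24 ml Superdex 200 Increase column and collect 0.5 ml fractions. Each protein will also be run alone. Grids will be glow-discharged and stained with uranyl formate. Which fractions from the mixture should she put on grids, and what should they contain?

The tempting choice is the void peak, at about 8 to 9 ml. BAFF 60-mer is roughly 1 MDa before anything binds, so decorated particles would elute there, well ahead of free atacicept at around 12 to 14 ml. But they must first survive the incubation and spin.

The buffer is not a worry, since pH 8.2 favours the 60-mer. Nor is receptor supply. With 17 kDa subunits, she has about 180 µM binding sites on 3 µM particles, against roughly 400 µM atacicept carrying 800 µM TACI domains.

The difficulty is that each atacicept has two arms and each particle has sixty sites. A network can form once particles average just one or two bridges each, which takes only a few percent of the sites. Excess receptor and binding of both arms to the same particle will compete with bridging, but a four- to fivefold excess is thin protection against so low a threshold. The spin could therefore remove the very material she wants. Whether it will, and whether that material could be recovered, is more than I can work out from valency. It has been observed experimentally that BAFF 60-mer with excess atacicept can precipitate almost entirely in the cold, and that simply warming to room temperature brings it back into solution as whole, decorated particles. The reason is unclear, and the evidence covers few conditions, but her buffer and concentrations are ones where it happens. A quick test is to cycle a few microlitres between ice and room temperature, looking for turbidity that comes and goes.

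I would not use any fraction from the cold supernatant, which probably holds only unbound atacicept. She should instead take up the pellet in the same buffer at room temperature and do the chromatography and fraction collection without chilling. The grids should come from the peak near the void. It should contain individual coated 60-mers, though aggregates elute there too, so she should measure only well-separated particles against the BAFF-only images.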